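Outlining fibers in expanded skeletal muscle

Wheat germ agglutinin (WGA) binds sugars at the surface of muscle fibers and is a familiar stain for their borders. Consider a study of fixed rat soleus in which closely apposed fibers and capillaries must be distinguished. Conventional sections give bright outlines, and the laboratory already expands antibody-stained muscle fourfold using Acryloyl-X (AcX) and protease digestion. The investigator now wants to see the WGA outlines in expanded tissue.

A probe survives expansion only if it is tied to the gel. AcX makes that connection through amines, which antibodies have in abundance. WGA has few lysines, and much of it appears to be lost. Neither its initial brightness nor the roughly 50% retention typical of antibodies predicts the final image. The pattern should be transferred from the outset to a protein bearing its own polymerizable groups. The amounts below are starting suggestions.

1. Permeabilize the sections mildly. Incubate with biotinylated WGA at 5–20 µg/mL for at least one night, and wash thoroughly.
2. Incubate overnight with acrylamide-modified streptavidin at 10–20 µg/mL, and wash. This essential step must precede gelation, because copolymerized streptavidin is what remains when the lectin departs. Exclude free biotin, which would occupy the readout sites.
3. Treat with AcX to anchor tissue proteins and any antibodies.
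4. Form the gel, digest, and wash out the protease.
5. Apply a biotin-coupled fluorophore at about 1 µM overnight. Dye added this late escapes polymerization damage.
6. Wash, expand, and choose exposures on the expanded specimen.

The procedure has worked in mouse brain, but experience across laboratories is mixed and the evidence for WGA loss is qualitative. Verify it in muscle alongside a section stained with fluorescent WGA and one given no WGA. The latter exposes endogenous biotin and nonspecific binding. For the fluorescent WGA section, divide integrated, background-subtracted signal after expansion by that before, using the same anatomical volume and settings. This estimates the retained fraction R. Mean intensity scales as R/E³, where E is the linear expansion factor.

Finally, inspect signal through the depth, since labeling may reach only a few tens of micrometers from each face. A dark center calls for thinner sections or longer incubations. If the whole specimen is faint, try shorter digestion. Expect somewhat sparser labeling than in unexpanded muscle.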